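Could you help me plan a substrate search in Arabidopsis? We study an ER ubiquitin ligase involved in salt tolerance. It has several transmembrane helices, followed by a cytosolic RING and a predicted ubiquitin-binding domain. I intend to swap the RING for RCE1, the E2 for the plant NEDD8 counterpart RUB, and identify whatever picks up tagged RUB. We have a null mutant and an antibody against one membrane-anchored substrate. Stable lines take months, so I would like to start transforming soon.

Compare several lengths of the ligase for RUB transfer before you commit to stable lines. Your design preserves the most native structure, but such fusions can accumulate while remaining nearly inactive. A small cytosolic piece may label well, even when its target sits in a membrane.

1. Fuse RCE1 to the ubiquitin-binding domain alone, to that domain plus any adjacent binding region, and to the whole protein minus its RING. Leave the RING out of all three.
2. Express each with tagged RUB in mutant protoplasts, alongside an unfused ligase sample.
3. Confirm expression, then blot for total RUB conjugates and for modification of your substrate.
4. Transform plants with fusions that raise both signals, taking two if you can.
5. Include free RCE1 and a binding-defective fragment in the screen, since a ubiquitin-binding domain may capture other ligases' targets. Verify candidates with the intact protein.

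This advice is extrapolated from a single mammalian ligase, and soluble pieces may overlook substrates recognized within the bilayer. Your protoplast blots will show which design works in plants.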